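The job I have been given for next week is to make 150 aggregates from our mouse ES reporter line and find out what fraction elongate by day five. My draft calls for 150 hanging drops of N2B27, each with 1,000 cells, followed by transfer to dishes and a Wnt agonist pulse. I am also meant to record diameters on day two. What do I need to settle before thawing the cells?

I need to settle the vessel first. My draft equates 150 drops with 150 aggregates, which would hold in serum and LIF. In N2B27, I should expect each drop to contain several of unequal size by day two. I would have more aggregates than planned, each built from an unknown share of the cells.

Round-bottomed wells give one apiece in this medium. That makes them my best bet, though I cannot claim they have been shown to beat drops with everything else held equal.

The cell number should come down too, because large aggregates become disorganised or sprout multiple outgrowths. The optimum is uncertain, so I will begin at 300 and make any adjustments between 200 and 800.

At 48 hours I will measure diameters before describing the batch as uniform. CHIR99021 goes on from 48 to 72 hours, since shifting it a day either way gives less reproducible shapes. Each aggregate will stay in its own well to prevent fusion.

I will seed two non-adherent, round-bottomed 96-well plates at 300 cells per well.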